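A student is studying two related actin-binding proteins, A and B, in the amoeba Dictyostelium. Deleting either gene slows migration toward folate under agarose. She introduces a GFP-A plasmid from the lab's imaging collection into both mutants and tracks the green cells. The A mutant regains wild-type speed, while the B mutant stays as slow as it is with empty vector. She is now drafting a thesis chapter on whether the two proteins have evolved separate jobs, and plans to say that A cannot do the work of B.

**Question 1. The only A added to the B mutant carried GFP. Why does that matter, given that it fully corrected the A mutant?**

Answer: A tag can lower a protein's activity or obstruct its binding partners. What remains may be ample for A's usual job yet too little for B's, even when both are scored by the same speed measurement. Rescue of the A mutant therefore does not validate the failure in the B mutant. Untagged A might rescue both, which would reverse her conclusion.

**Question 2. What experiment should she do?**

Answer: Above all, she must repeat the failed rescue without the tag.

1. Clone untagged A and untagged B into vectors that produce a fluorescent marker separately. Deletion strains do not need the knockdown-resistant versions that RNAi would require.
2. Give each mutant empty vector, A or B, with GFP-A alongside.
3. Compare expression by immunoblot, using antibodies against the proteins themselves, so that dose is not mistaken for a tag effect.
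4. Track fluorescent cells and compare every group with both the unrescued mutant and wild type.
5. Assess B replacing A separately from A replacing B, and treat any further readout, such as adhesion, as its own question.

**Question 3. What may she conclude?**

Answer: If untagged A restores the B mutant's speed, A can substitute for migration at that expression level. If it fails despite adequate expression and rescue of the A mutant, while B succeeds, she has evidence for a B-specific function. Tagged and untagged proteins often agree, and the evidence on how often they differ is thin, so only her own comparison will settle this case. Until then, she should write: "GFP-A rescued loss of A but not loss of B. The tag may limit substitution, and untagged A remains to be tested."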